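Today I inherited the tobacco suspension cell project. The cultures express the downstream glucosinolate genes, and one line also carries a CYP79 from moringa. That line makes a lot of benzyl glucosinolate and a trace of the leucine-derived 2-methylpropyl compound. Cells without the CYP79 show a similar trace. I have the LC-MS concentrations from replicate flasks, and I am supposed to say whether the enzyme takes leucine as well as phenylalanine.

The natural first move is to subtract the control, get roughly nothing and answer no. But that assumes the cells keep making their own trace while the enzyme floods the pathway. In Nicotiana benthamiana leaves, a strong CYP79 can wipe out that background. If it does so here, my entire trace comes from the moringa enzyme. There is little evidence to go on, so I must test these cells.

I need a line expressing CYP79A2, which uses phenylalanine, with the same downstream genes, culture conditions and similar benzyl output. If its 2-methylpropyl peak disappears while mine persists, weak leucine use becomes a real prospect. I would then check for the oxime in microsomes fed leucine alone. If the background holds steady, subtraction becomes defensible.

For now, my answer is that leucine use is open. Assuming the enzyme doesn't boost host production, its share is anywhere from zero to the whole peak, however many flasks I run. I'll present the concentrations as measured, with both controls and detection limits, and try the other core pathway before ruling leucine out.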